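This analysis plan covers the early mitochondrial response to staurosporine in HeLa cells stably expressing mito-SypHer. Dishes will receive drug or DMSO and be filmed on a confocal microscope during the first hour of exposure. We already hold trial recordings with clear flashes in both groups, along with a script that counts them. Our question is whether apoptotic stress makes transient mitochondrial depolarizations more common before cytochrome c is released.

The script's count cannot serve as the primary outcome. Apoptotic stress can multiply depolarizations severalfold while making each less likely to alkalinize the matrix, so the two changes partly cancel in a flash total.

1. Add 4 nM TMRM to every dish. Acquire it at 561 nm together with SypHer at 488 nm, at 37°C and 1 Hz or faster.
2. With SypHer hidden, list the sharp TMRM dips that exceed baseline noise and recover. Enter each synchronous region once.
3. Reveal SypHer, reject focus artifacts, and label a dip coupled when that region brightens beyond noise within about a frame of onset.
4. Compute dips per minute and coupled dips divided by all dips for each cell. Eventless cells contribute a zero rate and no fraction.
5. Test the two outcomes separately, using roughly 60–200 dips per arm from at least three experiments. The rate answers our question, while the fraction describes the pH response.

This behavior has not been seen consistently across labs. Before interpreting the drug effect, confirm that untreated cells couple around nine dips in ten or more.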